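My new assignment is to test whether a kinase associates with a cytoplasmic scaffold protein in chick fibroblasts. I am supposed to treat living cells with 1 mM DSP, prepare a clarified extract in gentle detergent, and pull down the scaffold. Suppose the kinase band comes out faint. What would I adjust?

Most people would add more DSP. Yet 1 mM already makes an FMRP fragment mostly insoluble in cultured human cells, and my scaffold could be lost the same way, before it ever meets antibody.

I'll therefore probe both supernatant and pellet for the scaffold after zero, 10 µM and 1 mM DSP. Such a loss would appear as scaffold moving into the pellet with treatment, which calls for less crosslinker. I'll pull down at a dose that leaves it soluble, and adopt that dose provided it recovers more kinase than an untreated sample.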